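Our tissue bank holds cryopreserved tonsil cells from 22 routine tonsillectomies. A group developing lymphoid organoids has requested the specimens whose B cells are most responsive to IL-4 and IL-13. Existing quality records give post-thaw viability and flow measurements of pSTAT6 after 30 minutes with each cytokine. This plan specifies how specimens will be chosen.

**Primary endpoint.** Specimens will be ranked separately for each cytokine on CD23 induction: the percentage of live CD19-positive cells expressing CD23 after 24 hours of treatment, less the percentage in a parallel untreated culture. Day-zero staining will not serve as the reference, since CD23 changes during culture.

**Rationale.** The existing records could favor weak specimens. A shortened IL-13Rα1 isoform, expressed unequally among individuals, permits STAT6 phosphorylation yet inhibits the responses that should follow.

**Procedure.** Negatively selected B cells will receive medium or cytokine, initially at 20 ng/mL. A pilot will cover several doses at 24 and 48 hours. If positivity saturates, we will reduce the dose or use background-subtracted median CD23 fluorescence. The highest and lowest specimens will be thawed again for confirmation.

**Secondary analysis.** Induction will be plotted against pSTAT6. Discordant specimens will undergo isoform-specific RT-qPCR on RNA collected at the CD23 harvest.

**Limitations.** Supporting donor data are few, and applicability to tonsil needs checking with this plot. IL-4 also uses the common gamma chain receptor, so it may show less disagreement.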